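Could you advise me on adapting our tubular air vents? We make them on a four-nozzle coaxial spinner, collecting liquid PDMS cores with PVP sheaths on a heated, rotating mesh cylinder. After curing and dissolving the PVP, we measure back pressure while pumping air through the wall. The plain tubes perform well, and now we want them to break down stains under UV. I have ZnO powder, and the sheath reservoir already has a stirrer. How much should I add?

Leave it out of that reservoir. ZnO beside uncured silicone can turn your tube wall into a nearly sealed film after curing and washing, although the fresh fibers look perfect and barely 1 wt% stays behind.

Cure plain tubes for 24 hours at 100 °C and rinse them three times with ethanol. Only then submerge them in isopropanol containing 0.1–0.35 mg/mL ZnO, supplying 4–14% of the fiber mass. Give every side two hours of 365 nm light at 5 mW/cm², rinse and dry. Confirm this suits your geometry by comparing back pressure with several plain tubes.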